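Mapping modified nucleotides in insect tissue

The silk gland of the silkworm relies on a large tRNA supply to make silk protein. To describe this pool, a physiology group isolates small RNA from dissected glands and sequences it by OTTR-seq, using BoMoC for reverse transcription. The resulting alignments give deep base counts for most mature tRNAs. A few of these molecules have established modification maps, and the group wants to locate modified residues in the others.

Reverse transcription produces mismatches at many modified residues, but also at unmodified ones. With this protocol, archaeal G and C residues often exceed 5% with no apparent modification. Assume that a blanket 5% rule may overcall them in insects too. Statistics alone offer little protection, since deep sequencing reliably detects positions that are merely noisier than their peers.

Apply two requirements together. First, the mismatch fraction must be **greater than 10% where the reference is G or C, and greater than 5% where it is A or U**. Second, it must significantly exceed t, the third quartile of fractions for that base. With k mismatches in n reads, use p = BetaCDF(t; k + 1, n − k + 1), accepting Benjamini–Hochberg adjusted values under 0.05. Residues satisfying only the second requirement form a separate, moderate-confidence class.

The percentages are provisional in a new organism. Using the mapped tRNAs, display modified and unmodified residues on a logarithmic scale, with one panel per base. Move a threshold upward if many unmodified residues lie above it. A scatter of unexpected G/C calls barely over the line suggests that noise is still getting through.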